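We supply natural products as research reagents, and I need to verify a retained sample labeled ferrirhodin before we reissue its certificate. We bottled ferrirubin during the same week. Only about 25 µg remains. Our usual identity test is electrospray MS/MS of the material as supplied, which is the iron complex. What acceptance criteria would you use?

These isomers fragment distinctively only once their iron is gone, so your usual test could pass either. Demetallate a portion with 8-hydroxyquinoline, desalt, and fragment the protonated molecule at m/z 958.47. Accept ferrirhodin, the cis isomer, when sequential 112.052 Da acyl losses dominate. Reject the label if abundant internal hydroxyornithine loss (130.074 Da) leaves all three acyls attached, which marks trans ferrirubin. A faint 130.063 Da loss is normal for cis. This distinction is not widely validated, so check it with authentic standards before certifying.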